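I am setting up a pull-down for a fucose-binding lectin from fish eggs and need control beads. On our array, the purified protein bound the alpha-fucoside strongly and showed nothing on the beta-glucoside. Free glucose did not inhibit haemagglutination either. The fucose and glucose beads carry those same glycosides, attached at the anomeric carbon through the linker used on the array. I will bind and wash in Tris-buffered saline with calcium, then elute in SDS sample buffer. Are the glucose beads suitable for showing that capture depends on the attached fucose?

The glucose on your beads is tethered exactly as it was on the array, and no step uses free sugar. That makes the beads a suitable control.

Negative array and inhibition results can mislead when they are used to declare a free sugar inert. A lectin may have a separate pocket that buries the anomeric hydroxyl, which a tethered sugar cannot enter and a competition assay does not monitor. Even if your protein has such a pocket, the linker keeps your glucose out of it. The array tested the form you will use, so you can proceed without measuring affinity in solution.

1. Take equal volumes of fucose beads, glucose beads and sugar-free matrix. Check that the two sugar resins have similar ligand densities, because density affects how well multivalent proteins are retained.
2. Equilibrate all three in your binding buffer.
3. Spin the lectin to remove aggregates, save an input sample, and add equal amounts to each tube.
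4. Mix gently for about an hour at 4 °C, then collect the beads and keep the unbound fractions.
5. Wash three times, keeping volumes and timing identical between tubes.
6. Heat the beads in equal volumes of SDS sample buffer, and run equivalent proportions of input, unbound and eluted material on one gel.
7. Quantify the bands within the stain's linear range, and repeat the experiment independently.

Look for strong recovery on fucose beads, with glucose beads close to the bare matrix. If both controls retain much protein, suspect ordinary sticking and try more washing or a little non-ionic detergent.

If the controls are clean, report that the lectin is captured by the immobilised fucoside and is not detectably captured by the immobilised glucoside under these conditions. That answers the question you asked.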